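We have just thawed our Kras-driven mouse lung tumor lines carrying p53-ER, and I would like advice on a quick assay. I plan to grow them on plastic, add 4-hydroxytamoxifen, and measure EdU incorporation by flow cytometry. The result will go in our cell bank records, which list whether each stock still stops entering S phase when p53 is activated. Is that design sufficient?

Your records ask only about S-phase entry, and monolayers detect that kind of arrest well. Culture format becomes a concern when someone asks whether p53 kills tumor cells. Lines like these may only arrest on plastic while also undergoing apoptosis in Matrigel and in mice. Findings on that vary among labs, so check it by comparing 3D with 2D if you ever make a claim about killing. Your present question involves no such claim, so go ahead on plastic.

Seed thinly enough that the vehicle wells are still growing at harvest, since crowding alone can reduce labeling. Add 100 nM 4-hydroxytamoxifen or vehicle, change it daily, and treat a line without the fusion in the same way. At 72 hours, give every well an identical EdU pulse, then harvest, fix, and label. Gate on single cells and set the threshold with a sample that received no EdU.

A clear fall in the positive fraction, absent from the control line, confirms the stock. Record it as p53-dependent arrest in monolayer culture.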